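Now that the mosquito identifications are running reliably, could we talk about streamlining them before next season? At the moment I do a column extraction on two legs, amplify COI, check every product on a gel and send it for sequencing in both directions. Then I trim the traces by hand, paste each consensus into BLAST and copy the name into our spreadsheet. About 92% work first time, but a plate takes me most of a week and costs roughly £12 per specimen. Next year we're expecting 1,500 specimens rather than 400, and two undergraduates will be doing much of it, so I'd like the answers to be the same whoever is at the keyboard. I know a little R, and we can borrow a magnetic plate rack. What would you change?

I'd script the analysis first, since that makes the answers consistent, then simplify the bench work.

1. Use sangeranalyseR for trimming, then search a fixed, curated local BLAST database covering every plausible species. Check that each reference's barcode region, even from complete mitogenomes, clusters with independently identified members of its species, because mislabelled records can match perfectly. Start by accepting at least 500 bases, 98% identity and a two-point lead over the next species. Review the rest yourself, reporting inseparable species, such as Culex pipiens complex members, as groups.
2. Replace columns with HotSHOT: 25 µl alkaline reagent per leg, 95 °C for 30 minutes, then 25 µl neutraliser. Use 1 to 2 µl per PCR, keeping magnetic beads for failures.
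3. Sequence one direction, adding the reverse for flagged samples.
4. Run only controls and eight products per plate on gels.

Before the season, have both students independently process the same 48 previously identified specimens, checking agreement and success against your 92%.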